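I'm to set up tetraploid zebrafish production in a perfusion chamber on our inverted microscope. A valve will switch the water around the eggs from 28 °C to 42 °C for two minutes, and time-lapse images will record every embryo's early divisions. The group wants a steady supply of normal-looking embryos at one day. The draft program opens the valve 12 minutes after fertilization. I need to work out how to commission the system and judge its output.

The movies will tempt me to treat a clean stall as success. Yet the mostly one-cell stalls produced at 12 minutes survive poorly, while both one-cell and two-cell stalls can give normal embryos at 18. Among embryos that stall and then cleave normally, 18 minutes gives the highest share looking normal a day later. There might be a lesser window near 24.

First I'll put a probe beside the eggs and confirm two minutes at 42 °C, with a quick return to 28 °C. I have no assurance that the peak holds for another dose, and tubing lag could turn an intended 18 minutes into a poorly tolerated 20.

Next I'll synchronize eggs by in vitro fertilization, fixing and staining unheated samples every two minutes to see when pronuclear fusion ends here. That stage is the likely explanation for the peak, though the fit is loose and the mechanism unknown.

Then I'll compare starts at 12, 16, 18, 20, 22 and 24 minutes. With one chamber, I'll need to fertilize equal portions of each clutch in turn, each on its own clock. I'll use several clutches and rotate the order so that egg aging doesn't favor one time.

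From the movies I'll keep both kinds of stall and reject embryos with no stall or irregular cleavage. Those with acellular patches go too, as they die within a day. Across these times I should expect around seven in ten keepers to be abnormal or dead by morning. Chromosome spreads will confirm ploidy, and I'll warn the group that even good tetraploids die by about five days.

My deciding number is normal one-day tetraploids divided by all eggs treated. Better keepers could still mean fewer keepers, so this needs measuring. If 18 minutes or an adjacent setting comes out ahead per egg, I'll reprogram the valve. If it leads only among keepers, or not at all, I'll retain 12.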